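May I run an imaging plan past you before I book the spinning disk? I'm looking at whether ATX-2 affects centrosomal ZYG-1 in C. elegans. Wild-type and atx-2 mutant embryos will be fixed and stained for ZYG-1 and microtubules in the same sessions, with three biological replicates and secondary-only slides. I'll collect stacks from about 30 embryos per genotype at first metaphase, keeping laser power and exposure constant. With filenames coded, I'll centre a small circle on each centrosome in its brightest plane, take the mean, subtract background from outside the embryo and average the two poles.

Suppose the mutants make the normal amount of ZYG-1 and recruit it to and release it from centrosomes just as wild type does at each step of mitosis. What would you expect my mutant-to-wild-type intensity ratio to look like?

Let's start with what goes into our circle. It holds ZYG-1 at the centrioles, which are near or below the roughly 250 nm resolution limit, plus some cytoplasmic signal and out-of-focus light. If the amount and recruitment are normal, we have the same ingredients in both genotypes, so we need to ask whether our sampling could make them look different.

Timing is the first candidate. Centrosomal ZYG-1 varies through the cycle, and losing ATX-2 could slow the embryo by minutes, which would matter if we fixed at a set time after fertilisation. But we pick metaphase by morphology, and we have supposed that loading and release are normal at each step. A late embryo therefore reaches metaphase with the usual amount. What remains is where we land within a stage lasting roughly a minute. Even if the signal changed by 20% across that window and the mutants were sampled a quarter of a window later, we would get only a 5% bias. We do need to recognise metaphase consistently, and a DNA stain would help if mutant spindles look unusual.

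Next, we subtract background from outside the embryo, which leaves the cytoplasmic contribution in our number. If that were roughly a third of the reading, a true 50% centrosomal increase would appear as about 33%. This shrinks real differences, but it cannot create one when both pools are unchanged. Likewise, enlarged pericentriolar material in the mutant would not spread a centriolar spot out of our circle.

So we should expect a ratio close to 1.0. With embryo-to-embryo scatter of roughly 25% and 30 embryos per genotype, the standard error of the ratio is about 6 to 7%, so a value between about 0.85 and 1.15 would be unremarkable. We can book the microscope with the plan as it stands.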